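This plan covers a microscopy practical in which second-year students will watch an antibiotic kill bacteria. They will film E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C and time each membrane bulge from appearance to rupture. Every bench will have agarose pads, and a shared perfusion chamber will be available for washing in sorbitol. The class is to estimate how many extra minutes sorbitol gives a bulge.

The baseline will be a flow-only run with the same chamber, flow rate, cephalexin and medium switch, omitting only sorbitol. Pads cannot fill this role because bulges last longer on average under perfusion even without protection, probably because flow detaches some, which stop growing and persist. A comparison with pads would credit that extra time to sorbitol.

Students will also try scoring detachment as a separate outcome, listing each condition's detached fraction beside its lifetimes. They will report sorbitol's effect as the mean lifetime with sorbitol minus the flow-only mean.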